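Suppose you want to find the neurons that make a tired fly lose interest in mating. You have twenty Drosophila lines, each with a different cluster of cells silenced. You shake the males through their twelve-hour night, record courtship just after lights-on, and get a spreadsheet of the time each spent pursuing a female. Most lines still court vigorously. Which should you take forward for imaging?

You can't choose yet, because even ordinary males court about normally after that night. Delay those twelve hours by four and courtship falls. Shake for sixteen and it falls severely. That evidence is narrow, so confirm it in your parental controls.

Then rescreen with sixteen hours at fifteen seconds per minute, ending four hours after lights-on. Include unshaken males, plus males shaken for only the final eight hours at thirty seconds per minute. Total shaking is identical, so better courtship after eight hours points to sleep loss. Now look for lines that resist the sixteen-hour deficit.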